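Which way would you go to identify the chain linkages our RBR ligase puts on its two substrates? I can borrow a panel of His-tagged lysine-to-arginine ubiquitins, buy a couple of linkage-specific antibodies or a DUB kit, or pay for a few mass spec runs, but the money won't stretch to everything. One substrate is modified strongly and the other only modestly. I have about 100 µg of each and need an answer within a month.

I'd spend the money on mass spec and borrow the mutant panel as a free cross-check. Mass spec identifies linkages directly with untagged wild-type ubiquitin, including ones that a couple of antibodies would miss. Book the facility now, since their queue is the main threat to your month.

The key is to separate substrate chains from ligase autoubiquitylation and free chains. Start with about 5 to 10 µg of the strong substrate and 20 µg of the modest one, giving the latter more time or ligase if it's weak even with untagged ubiquitin. Recover each through a tag unique to the substrate under denaturing conditions, or heat in 1% SDS, dilute tenfold and immunoprecipitate. Run a gel and submit the region above the unmodified substrate, with a no-ATP control if you can afford it.

Ask for a tryptic digest searched for diglycine remnants on both ubiquitin and substrate, which may give you attachment sites too. Request the Met1 linkage explicitly, because a standard lysine search misses it, and ask for chloroacetamide, since iodoacetamide can mimic the remnant. Peptide intensities are only a rough guide to proportions unless you add heavy standards.

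While you wait, run the panel with 0.2 to 0.5 µg of substrate per reaction and blot for the substrate. A ladder that collapses with one mutant points to that linkage, while one that survives lysine-free ubiquitin suggests multiple monoubiquitylation, which is especially worth checking for your modest substrate. Include both His-tagged and untagged wild type for each substrate, because an N-terminal tag blocks linear chains. A His tag can also suppress modification of one substrate while sparing another, though it may not with your ligase, so a weaker ladder with the tag doesn't by itself mean linear chains. Judge the mutants against His-tagged wild type, and rely on mass spec if that ladder is too faint to read.

If the facility can't deliver in time, or you can't recover enough modified substrate, buy the DUB kit instead. It works at western blot scale and gives an answer in days. I'd choose antibodies only to confirm a linkage you already strongly suspect.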